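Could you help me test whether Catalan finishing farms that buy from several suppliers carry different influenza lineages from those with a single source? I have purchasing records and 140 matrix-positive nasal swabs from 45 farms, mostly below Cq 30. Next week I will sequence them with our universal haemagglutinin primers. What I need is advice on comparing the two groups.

Secure the lineage calls first. Universal primers validated largely on bird viruses may lose most of your swabs, however strong, and uneven losses between lineages would distort your comparison.

From recent Iberian alignments, design a closely matching, minimally degenerate pair for each of avian-like H1, human-like H1, pandemic H1 and H3, spanning 180–230 bases across the cleavage site. Pool them at 0.2 µM per primer, run one-step RT-PCR and sequence. Published support is slim, so trial each lineage first. Then compare lineage frequencies with farms as the units, reporting untyped farms in both groups.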